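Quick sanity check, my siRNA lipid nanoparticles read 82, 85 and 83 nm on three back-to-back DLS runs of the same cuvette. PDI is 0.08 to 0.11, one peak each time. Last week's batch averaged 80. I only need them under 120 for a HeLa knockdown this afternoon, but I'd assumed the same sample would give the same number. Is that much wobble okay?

Yes, that wobble is completely normal, and your particles are fine for this afternoon. Your readings average about 83 nm with a variation of roughly 2%, which is good repeatability for DLS. A single peak and a PDI around 0.1 indicate a narrow distribution, and you're comfortably below 120 nm.

The same cuvette won't give an identical number each time because DLS estimates size from the random motion of particles over a short sampling period. PDI is noisier still, so 0.08 to 0.11 is effectively the same result. Last week's 80 nm is also well within ordinary batch variation.

Record it as 83 ± 2 nm with a PDI of about 0.1, and go ahead with the knockdown.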